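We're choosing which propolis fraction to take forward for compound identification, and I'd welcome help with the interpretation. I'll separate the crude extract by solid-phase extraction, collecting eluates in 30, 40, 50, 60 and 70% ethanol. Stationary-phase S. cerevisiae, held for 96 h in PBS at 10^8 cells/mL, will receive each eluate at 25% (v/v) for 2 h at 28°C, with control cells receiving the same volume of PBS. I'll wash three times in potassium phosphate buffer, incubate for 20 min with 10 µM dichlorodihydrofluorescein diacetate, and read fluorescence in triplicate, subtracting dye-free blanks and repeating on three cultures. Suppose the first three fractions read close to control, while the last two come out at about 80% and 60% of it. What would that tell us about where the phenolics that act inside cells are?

It wouldn't tell you where the active phenolics are, because ethanol alone could produce that pattern. I wouldn't choose a fraction on this result.

At 25% (v/v), your five eluates expose the cells to 7.5, 10, 12.5, 15 and 17.5% ethanol, while the PBS control gets none. Solvent dose therefore rises in step with fraction number, and the two apparent hits are the two highest doses.

Stationary-phase yeast is fairly ethanol tolerant, so it could plausibly cope with the first three. However, two hours at 15 to 17.5% is in the range where membranes become leaky and some cells may die. The probe has to be cleaved by intracellular esterases and retained, so damaged cells can give less fluorescence without any antioxidant action. Ethanol can also increase oxidation, which could hide real activity in the earlier fractions. Washing removes the solvent but won't undo the damage, dye-free blanks only correct for background fluorescence, and three cultures would simply repeat the same bias.

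The late fractions may still be active, since less polar phenolics elute later and often enter cells more readily. But that explanation predicts the same trend as solvent injury, so the 20% and 40% decreases can't distinguish them.

Evaporate the eluates and redissolve them in a common vehicle, keeping the final solvent at about 1% or less in every tube, including the control. Compare equal proportions of each fraction to locate the activity, or equal dry masses to compare potency. Normalise fluorescence to cell density after washing, and check membrane integrity with propidium iodide. If you must use the eluates directly, give each its own ethanol-matched control, although results from injured cells will remain hard to interpret.

Take forward the fraction that lowers fluorescence against its matched vehicle while leaving the cells intact.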